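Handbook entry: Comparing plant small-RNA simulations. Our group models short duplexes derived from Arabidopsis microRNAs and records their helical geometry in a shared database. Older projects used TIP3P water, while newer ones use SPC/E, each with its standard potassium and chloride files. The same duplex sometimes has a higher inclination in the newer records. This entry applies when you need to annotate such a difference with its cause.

Do not enter "hydration" by default. The potassium supplied for SPC/E tends to bind phosphates and the major groove more, even at identical concentration, and is the likely main cause.

1. Run each water with each ion set, because only this exchange separates their effects. Label mismatched runs as diagnostic.
2. Fix the RNA force field, box size and ion numbers, because each can shift geometry.
3. Average inclination without the outer two pairs at either end, which fray. Use replicates to establish noise.
4. Within each water, subtract inclination with TIP3P ions from inclination with SPC/E ions. The mean of these differences is the ion effect, and disagreement beyond noise indicates an interaction.
5. Subtract that mean from the matched SPC/E-minus-TIP3P gap to obtain water's contribution.
6. Count cations by nearest-RNA-atom distance, using histogram minima near 3.5 and 6.3 Å. This checks that binding follows the ion set along with shape.

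Support for this explanation is narrow, so test each duplex. Do not extend it to magnesium or folded precursors.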